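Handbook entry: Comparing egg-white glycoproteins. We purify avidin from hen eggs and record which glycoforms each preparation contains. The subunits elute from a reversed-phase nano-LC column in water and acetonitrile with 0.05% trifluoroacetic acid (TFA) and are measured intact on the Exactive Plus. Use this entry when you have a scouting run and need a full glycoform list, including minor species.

1. Turn on All Ion Fragmentation (AIF) at its minimum, 10 eV. TFA adducts split the signal and resemble extra glycoforms. Activation in the collision cell can reduce them roughly tenfold, whereas even 100 V of in-source collision-induced dissociation may do nothing. The settings do not share a scale.
2. If resolution allows, replace all TFA with 0.05% difluoroacetic acid (DFA). With AIF, this should nearly eliminate adducts. Halving or blending TFA leaves them behind.
3. Measure adducted-to-unadducted ratios in triplicate, because stronger signal need not be cleaner. For strong, medium and weak glycoforms, sum the top three isotopes in each condition's top three charge states. Repeat at m/z offsets of n × 113.993/z for TFA or n × 96.002/z for DFA, with n = 1–3 and charge z.
4. Compare sialic acid loss (291.095 Da) with AIF on and off, using a sialylated standard if necessary, because activation can damage glycans.
5. Test in-source dissociation on and off too, since the evidence is narrow and it helps on some setups.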